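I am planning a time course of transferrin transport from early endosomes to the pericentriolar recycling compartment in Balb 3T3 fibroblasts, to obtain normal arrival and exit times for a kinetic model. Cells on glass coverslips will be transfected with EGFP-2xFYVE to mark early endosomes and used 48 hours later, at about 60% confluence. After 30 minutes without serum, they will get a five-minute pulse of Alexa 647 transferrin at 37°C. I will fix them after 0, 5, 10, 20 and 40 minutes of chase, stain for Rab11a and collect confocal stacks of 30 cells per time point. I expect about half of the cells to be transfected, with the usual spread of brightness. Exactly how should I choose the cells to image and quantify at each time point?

The natural choice is green cells with clearly outlined endosomes, but that works only if the marker leaves transport alone.

EGFP-2xFYVE binds PI3P, the lipid that recruits EEA1 and several sorting proteins. After 48 hours of expression, it may compete with them, enlarge early endosomes and delay transferrin leaving them. The clearest cells could therefore give you the least normal times. Random sampling of green cells would average in that bias, and choosing dim ones would reduce it without proving it gone.

The other steps are less troubling. Thirty minutes without serum is a brief clearance of bound transferrin, Alexa 647 transferrin recycles well, and Rab11a staining happens after fixation. Importantly, arrival at and exit from the recycling compartment require only the Rab11a and transferrin channels, so your untransfected half can supply both.

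I would therefore quantify 30 EGFP-negative cells per time point. Define negative as indistinguishable from an untransfected coverslip, using fixed settings sensitive enough to reveal faint puncta. Visit fields in a preset pattern with the transferrin channel hidden, and take every well-spread, mononucleate interphase cell that is wholly in view and has an identifiable pericentriolar Rab11a region. Do not exclude cells for weak uptake or unusual transferrin distribution.

Draw the compartment mask from Rab11a alone, and measure background-subtracted transferrin inside it and in the whole cell. Keep both values, since their ratio alone can hide exit. If your model needs early endosome content too, obtain it by staining EEA1 on parallel untransfected coverslips.

I expect bright cells to show delayed arrival, though I am only moderately sure how noticeable that will be, and I am confident that negative cells are the safer baseline. As one precaution, run that untransfected coverslip through the whole time course, to check that exposure to transfection reagent has not shifted their kinetics.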